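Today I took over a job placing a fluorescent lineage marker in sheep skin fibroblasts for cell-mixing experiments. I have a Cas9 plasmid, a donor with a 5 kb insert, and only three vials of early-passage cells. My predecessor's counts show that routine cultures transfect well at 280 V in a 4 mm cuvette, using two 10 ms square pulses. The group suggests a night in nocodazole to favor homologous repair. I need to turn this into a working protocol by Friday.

I notice that 280 V was chosen for cells that had never been arrested. Overnight nocodazole can make fibroblasts far easier to kill with a pulse. For mouse cells, that means coming down from 300 V, which can destroy most of them, to about 250 V, which should spare most. Lost microtubules might explain this, but the cause is untested.

I cannot assume sheep cells behave identically. The guidance comes from one reporter line, and other groups have had mixed results, so I will expand one vial for a pilot.

I will add 0.7 µg/ml nocodazole at 6 pm and harvest at 9 am. That gives 15 hours, and running late could cost survival. Each cuvette gets about two million cells and 20 µg of ethanol-washed plasmid, from a stock near 2 µg/µl, in 250 µl of Opti-MEM. I will try roughly 75%, 85% and 100% of our voltage, meaning 210, 240 and 280 V, with the pulses 10 seconds apart.

The next day I will divide each live count by that of an equally seeded, arrested, unpulsed well. The winning voltage is the one leaving the most live transfected cells, since a high percentage among a few survivors is little use.

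Do I need the arrest at all? It probably buys only a little knock-in, whereas putting the drug in the cuvette might give around four times the apparent drug-free rate. So I will also pulse untreated cells at 280 V with 7 µl of 2.5 mg/ml nocodazole in 250 µl total, making 70 µg/ml. A matching cuvette gets DMSO alone, about 3%. Both go into drug-free medium, which I will replace after 15–18 hours.

Around day ten I will score editing, then amplify and sequence both junctions, because resistant cells may lack the intended insertion. Only then will I thaw the remaining vials.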